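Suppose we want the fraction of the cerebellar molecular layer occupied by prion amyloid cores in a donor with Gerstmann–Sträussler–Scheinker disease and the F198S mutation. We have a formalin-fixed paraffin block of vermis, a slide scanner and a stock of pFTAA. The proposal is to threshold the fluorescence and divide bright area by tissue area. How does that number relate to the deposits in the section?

Begin with what the knife passes through. A plaque contains a compact core of prion protein (PrP) amyloid. Diffuse PrP lies around it, and many cores are also encircled by amyloid-β (Aβ). Each stain turns a different part of this structure into pixels.

In fixed F198S cerebellum, pFTAA and its fellow oligothiophene HS-84 light a rim while the core stays dark. The proposed fraction therefore equals rim area divided by tissue area, and omits the very thing we want. Aβ is the likely source of the rim signal, given its matching distribution. Even a section without tau deposits or freestanding Aβ plaques gives no grounds for assigning that signal to PrP.

A mid-region PrP antibody yields core plus diffuse PrP. That suits total burden, but is about twenty times the core area per plaque.

Thioflavin S yields the core, sometimes merged with its rim, since it also binds Aβ. It can thus supply the outline, provided that one antibody confirms the core and another helps set its limits. The procedure follows:

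1. Cut three consecutive 8 µm sections, and locate cores on the middle one with thioflavin S.
2. Expose the first to 88% formic acid for 15 minutes at room temperature, then immunostain with 3F4 at 1:500. Antibodies against either end of PrP would miss the cores.
3. Immunostain the third with NAB228 at 1:200. This shows where Aβ lies, without proving which protein any dye binds.
4. Align the images and retain the candidates confirmed as PrP.
5. Trace those cores in the thioflavin S image, consulting the Aβ pattern to leave out rims.
6. Measure the molecular layer area examined in that same image.

The required quantity is then:

Core fraction = summed area of confirmed cores ÷ molecular layer area examined.

Report this fraction for the vermis, and list rim area as a separate measurement.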